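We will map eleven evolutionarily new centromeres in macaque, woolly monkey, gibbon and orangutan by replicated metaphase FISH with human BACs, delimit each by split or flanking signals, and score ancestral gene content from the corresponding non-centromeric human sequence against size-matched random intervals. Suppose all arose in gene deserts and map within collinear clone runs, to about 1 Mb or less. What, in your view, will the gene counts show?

I'll start with what the random intervals should contain. The human genome averages roughly seven protein-coding genes per megabase, so eleven intervals of 0.5 to 1 Mb would hold something like 40 to 75 genes altogether. Intervals lying within deserts should hold almost none.

My first concern is whether the human sequence fairly represents the ancestral site, since it has had its own history of rearrangement. To mislead me, those changes would have to replace a desert with gene-rich sequence at several independent sites. The collinear clone runs argue strongly against that, because a substantial inversion or translocation at a site would disrupt marker order. Small insertions and deletions could escape FISH, but they would rarely change a count by more than a gene or so. The human regions are also non-centromeric, so they have been spared the remodelling that followed centromere formation in the other species. I'm comfortable using them as proxies.

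I also wonder whether the mapped intervals could spill beyond the deserts and collect neighbouring genes. Deserts run from roughly half a megabase to several megabases, so mapping to 1 Mb or less should keep most of each interval inside one. A few may catch a bordering gene, but erasing the deficit would take dozens. The narrowest intervals will say little individually, since random windows of that size are often empty too, but eleven nearly empty intervals together are much more unusual.

I expect the counts to show clear gene depletion, with most sites containing no genes or only one or two, and a pooled count well below that of size-matched random sets of eleven. That total will probably fall in the significant lower tail, although less decisively if most intervals are only one BAC long. It would support formation in ancestrally gene-poor regions, without distinguishing whether centromeres arise there more readily or simply survive there more often.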